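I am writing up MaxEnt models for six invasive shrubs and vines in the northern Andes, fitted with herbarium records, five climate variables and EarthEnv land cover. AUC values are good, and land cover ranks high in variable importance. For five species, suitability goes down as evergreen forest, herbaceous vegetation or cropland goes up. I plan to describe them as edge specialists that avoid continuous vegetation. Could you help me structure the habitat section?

Hold back the edge interpretation until you know whether your models are following map uncertainty. EarthEnv merges several classifications, so a cropland value of 35 might indicate some fields or a dispute among the sources. Disputes scatter the score over several classes, making plants recorded there seem to avoid them all. Good AUC and high importance cannot exclude this.

1. Put the direction of every important land cover response, for all six species, in one table. Contrasting classes that all decline, with none increasing, are the warning sign.

2. For every pixel, calculate certainty as C = max(p1, ..., pK), the largest of its class scores. Omit open water, but use all land classes, even those you discarded before fitting.

3. Display C next to each suitability map, and plot its distribution at presences against that at background points. This step matters most. There is no accepted cutoff, so the background is your yardstick. Inspect steep, cloudy slopes closely, since source maps are often weaker there.

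4. Let that comparison set your wording. If suitable areas have low C, drop the preference and avoidance claims and write something like, "Predicted suitability peaked where cover was poorly resolved, which could indicate mixed vegetation, vegetation outside the available classes or mapping error." A species found at high C that responds positively to a sensible class is safer to interpret.

5. To argue for edges, examine those places with field plots or independent, sharper imagery. A Shannon index from the same layers won't help, because disagreement also inflates it.

6. Rerun the models with climate only, then with productivity or canopy structure in place of land cover. Compare suitable area and spatial overlap along with AUC, which can stay steady while the maps change. These substitutes are unproven, and satellite productivity may partly duplicate climate.

How much this problem biases models has not been established on the ground. Your plants may really favour edges, and step 5 is how you would find out.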